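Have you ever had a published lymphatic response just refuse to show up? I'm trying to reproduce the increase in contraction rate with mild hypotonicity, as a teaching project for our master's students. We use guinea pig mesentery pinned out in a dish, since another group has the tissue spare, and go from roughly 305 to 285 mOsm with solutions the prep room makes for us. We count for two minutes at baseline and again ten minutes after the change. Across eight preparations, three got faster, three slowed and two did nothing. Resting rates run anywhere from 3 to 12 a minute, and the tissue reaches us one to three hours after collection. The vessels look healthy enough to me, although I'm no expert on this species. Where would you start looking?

I'd start with the measurement, because your scatter could easily hide a modest effect. At 3 beats a minute you count only six events, so one extra looks like a 17% rise.

1. Record continuously for 10 minutes before and 15 after the change, then wash back. In rat diaphragm lymphatics the rate peaks near five minutes and then falls below baseline, so a single count at ten could miss both phases. Include sham changes with baseline solution: if those scatter just as much, noise or handling is the problem.
2. Steady the preparation. Allow 30 to 45 minutes to equilibrate in ordinary buffer, pin with consistent stretch, and superfuse at 35 to 37 °C with a probe beside the vessel. Set an inclusion rule beforehand, such as a stable rate of at least 5 a minute, and log the delivery delay.
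3. Get the prep room's recipes and measure both solutions' osmolarity and pH, since your step is only 20 mOsm. Ideally, use one reduced-NaCl base with and without mannitol, so only osmolarity changes. Avoid sorbitol and high glucose, which can themselves slow lymphatics. Start the mannitol at baseline, since rat diaphragm rates can drift after about 20 minutes in it, and let your shams show whether guinea pig holds longer.

If shams are steady and there is still no response, try a 40 to 50 mOsm drop. Guinea pig mesentery may simply differ from rat diaphragm. Check your paper's species and time course, and try its tissue if you can. For a dependable class demonstration, warming by a few degrees should raise the rate.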